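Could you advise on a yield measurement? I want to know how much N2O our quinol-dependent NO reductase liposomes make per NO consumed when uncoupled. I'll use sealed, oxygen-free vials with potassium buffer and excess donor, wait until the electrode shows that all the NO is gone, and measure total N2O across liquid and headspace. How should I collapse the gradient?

Most people would worry about losing NO to oxygen, but your anaerobic vials take care of that.

A subtler issue is that you'll be adding a reagent for one purpose when it may have two effects. That misleads whenever both feed the number being reported. Valinomycin can directly slow this type of reductase, hiding the acceleration caused by uncoupling. This is why rate comparisons call for a check in detergent, a non-inhibitory protonophore alone, and matched low NO.

You, however, are measuring an amount after the reaction has finished. A partly inhibited enzyme takes longer to get there, but still uses two NO for each N2O, and you sample on exhaustion rather than by the clock. Use the customary valinomycin plus a protonophore, such as 10 µM CCCP, let the NO run out, and calculate your yield.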